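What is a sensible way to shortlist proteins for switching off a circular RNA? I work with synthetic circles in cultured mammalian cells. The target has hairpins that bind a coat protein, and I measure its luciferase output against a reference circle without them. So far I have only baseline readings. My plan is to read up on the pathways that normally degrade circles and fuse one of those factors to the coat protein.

Best answer: Shortlist by how strongly proteins repress when tethered, which puts CNOT7 and DCP1A first. Your reading would probably exclude both, since they belong to the deadenylation and decapping machinery and circles have no ends. Yet either can lower synthetic-circle output about tenfold or more. The established circle-decay factor YTHDF2 falls short of twofold on plasmid-derived circles, although the different formats make that contrast rough.

Enzyme function is a poor predictor here. CNOT7 represses even with its active site disabled, whereas the decapping enzyme DCP2 appears ineffective in plasmid assays.

Deliver each fusion as capped, tailed mRNA with RNase R-treated target and reference circles at 6:1:1. Use 100 ng in total per well of a 96-well plate seeded with 20,000 cells the day before. After 48 hours, divide the target/reference ratio by that obtained with a neutral coat protein fusion.

Support comes from a single reporter system, so confirm in your cells that repression needs the hairpins and leaves the raw reference signal steady. Lower luciferase alone does not demonstrate RNA destruction.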